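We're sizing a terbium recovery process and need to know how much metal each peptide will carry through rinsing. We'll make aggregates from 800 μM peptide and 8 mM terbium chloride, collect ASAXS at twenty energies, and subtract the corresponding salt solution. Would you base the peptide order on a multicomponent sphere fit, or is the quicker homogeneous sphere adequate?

Your order will rest on equating everything detected in a particle with what is attached to it. A signal with a second source overstates the first unless the blank reproduces that source. Yeast vesicles, for example, light up with a phosphatidylserine probe even when they lack that lipid. Nobody knows why, but raw brightness exaggerates what is there.

You are supplying ten ions per peptide, and some of the surplus probably builds up inside the aggregates as salt. It would scatter resonantly, survive the subtraction, and then leave in your rinse. You would order far too little peptide.

Choose the multicomponent fit, because the homogeneous one treats every ion as bound and can inflate capacity by an order of magnitude. Let peptide–terbium complex, terbium chloride and water each occupy part of the sphere, and use only the complex's stoichiometry. That split depends on your density bounds, so before ordering, wash and redisperse a pellet and confirm the ratio by ICP-OES and ultraviolet absorbance.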